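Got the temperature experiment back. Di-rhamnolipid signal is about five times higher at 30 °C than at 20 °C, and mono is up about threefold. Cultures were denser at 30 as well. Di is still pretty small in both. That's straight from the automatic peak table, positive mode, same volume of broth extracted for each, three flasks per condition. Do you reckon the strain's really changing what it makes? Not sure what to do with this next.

Possibly, but I wouldn't claim it until you know the di signal is a separate compound. Denser cultures could explain much of the overall rise, and the di to mono ratio has only moved about 1.7-fold, which a small peak can easily do for analytical reasons.

I'd work through these before growing anything else:

- Overlay the di and mono traces in all six runs. Di should elute before its mono counterpart and be at least ten times the noise. If it sits exactly under mono, suspect mono picking up a rhamnose in the source, which could rise disproportionately with concentration. Check whether pure mono at a similar concentration gives the same ion. If di has its own peak, reintegrate consistently, including the sodium and ammonium adducts.
- Reinject one extract from each temperature at fivefold and twentyfold dilutions. If mono is saturating, its true rise could also be fivefold. Negative mode with a mixed standard would give a cleaner comparison.
- If di is real, calculate the ratio for each flask and compare the log ratios between temperatures. Separately, divide each signal by OD or dry weight to see whether output per cell changed.

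If di has no peak of its own, report only mono for now. If it does and the ratios converge, you've simply got more of the same mixture. If the difference holds, repeat with three or four sampling times and compare at matched growth stages, including stationary phase. Di is made from mono and often gains share as cultures age, so the 30 °C flasks may just be further along.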